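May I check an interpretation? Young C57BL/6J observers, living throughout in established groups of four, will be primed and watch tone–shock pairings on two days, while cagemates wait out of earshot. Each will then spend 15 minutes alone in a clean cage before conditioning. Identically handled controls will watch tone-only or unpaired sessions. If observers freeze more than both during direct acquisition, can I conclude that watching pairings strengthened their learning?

Many would ask whether witnessing distress alone explains the increase, but your unpaired controls address that. There is also a holding step just before the measurement, and the way living material is held can change its later performance. Mature brain organoid slices left floating for days may no longer adhere to glass, possibly because their cut surfaces heal.

The comparable hazard in C57BL/6J observers is being housed alone from 24 hours before observation onward, which weakens their own fear acquisition for unknown reasons. That involves solitary living before and between sessions. Your mice spend those periods with familiar companions, and a 15-minute hold is part of the ordinary procedure under which the boost appears.

So yes, that result would support your conclusion. Run the schedule as written, with observers going back to their cagemates overnight and waiting alone for 15 minutes before conditioning.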